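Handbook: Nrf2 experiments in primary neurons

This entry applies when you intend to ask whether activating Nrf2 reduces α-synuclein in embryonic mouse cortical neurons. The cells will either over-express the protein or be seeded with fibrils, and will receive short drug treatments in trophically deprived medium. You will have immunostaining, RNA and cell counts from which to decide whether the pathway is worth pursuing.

The usual approach is to add tBHQ and take unchanged α-synuclein as a verdict on Nrf2, which dismisses a pathway that works. These neurons repress Nrf2, and even with the repression relieved, 10 µM tBHQ does not detectably reduce the over-expressed protein.

1. Prepare astrocyte-free cultures. Astrocytes induce Nrf2 targets even when neighboring neurons do not, so mixed RNA can mislead you.

2. Expose a set of wells to trichostatin A (TSA) for 16 hours and confirm that Nrf2 mRNA rises. This shows that the epigenetic repression has lifted.

3. Titrate the activator CDDO-TFEA to find a tolerated dose. Read activation by Srxn1 in separate astrocyte cultures, and read survival and the stress gene Jun in neurons. Brief exposure to 250 nM alone causes neither Jun induction nor neuronal death. By contrast, tBHQ induces Jun independently of Nrf2 and kills neurons at 10 µM and above.

4. Give 1 µM TSA for 8 hours, followed by 250 nM CDDO-TFEA for 24 hours. This step matters most, because the sequence lowers α-synuclein through Nrf2 and neither drug works alone.

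5. Include vehicle, each single drug and Nrf2-knockout neurons. These show whether your effect needs both drugs and the pathway.

6. Confirm that the combination induces Hmox1 and Nqo1, which report Nrf2 activity. Recheck Jun and survival, because tolerance of either activator together with TSA has not been established.

7. Measure α-synuclein directly, since neither target induction nor low Jun guarantees lowering. In seeded neurons, expect aggregate staining to drop by about half, with endogenous soluble protein spared.

8. Test any other activator beside CDDO-TFEA after TSA, with the same readouts, so that you have a working reference. Repeat the checks whenever you change neurons or medium.

If α-synuclein stays flat, withhold judgment on Nrf2 until steps 2 and 4 are done. Keep the activator that lowers the protein while leaving your neurons healthy.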